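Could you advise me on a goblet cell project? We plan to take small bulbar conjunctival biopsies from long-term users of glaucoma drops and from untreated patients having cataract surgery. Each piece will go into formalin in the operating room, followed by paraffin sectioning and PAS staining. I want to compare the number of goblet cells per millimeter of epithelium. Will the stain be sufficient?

Yes, it will. Staining misleads when it is taken as proof of continued MUC5AC production in human conjunctival outgrowths on plastic in keratinocyte serum-free medium, which stay positive after nearly losing the full-size protein. Your tissue is fixed on removal, and you are asking about cell density.

Sample the same bulbar site in every patient, and cut well-oriented sections of equal thickness. Have a masked observer count PAS-positive goblet cells in several separated sections, then divide by the epithelial length examined. Average within each patient and compare the groups on those densities.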